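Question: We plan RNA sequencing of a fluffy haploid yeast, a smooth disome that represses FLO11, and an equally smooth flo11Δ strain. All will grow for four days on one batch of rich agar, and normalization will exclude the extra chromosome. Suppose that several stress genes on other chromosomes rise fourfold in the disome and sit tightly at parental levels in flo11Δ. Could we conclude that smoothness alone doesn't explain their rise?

Best answer: Most readers will ask whether the extra chromosome skews your scaling, but you have excluded it.

More interesting is your use of one deletion to represent one lost trait. A deletion can disable several functions, making that trait seem responsible for too much. Deleting FLO11 shifts many genes, including its own regulators, probably through feedback, although smoothness itself can change very few. Blaming shared changes on shape therefore takes a smooth mutant that keeps FLO11 expression, such as cis3Δ.

That error needs a shared change, however, and your genes would be unchanged in flo11Δ. Whatever else that strain has lost, it would show that a colony can be just as smooth without inducing them. Run the three strains as planned, calculate fold changes against the parent, and report such a rise as pointing to an effect of the disome's genotype beyond smoothness.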